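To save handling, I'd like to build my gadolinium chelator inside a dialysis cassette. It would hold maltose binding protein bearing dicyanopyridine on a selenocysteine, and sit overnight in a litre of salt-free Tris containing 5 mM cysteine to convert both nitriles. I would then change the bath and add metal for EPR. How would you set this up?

Use a tube and concentrated cysteine. On tagged GB1, even 10 mM overnight converts neither nitrile without salt and only one with 300 mM NaCl. Whatever lies behind that salt effect, 0.5 M cysteine with 300 mM NaCl converts both in 30 minutes, and is nearly quantitative on ERp29 and maltose binding protein, selenocysteine sites included.

Run that reaction at pH 7.5 and 25 °C with 10 mM TCEP. Load the cassette for cleanup only after the intact mass has risen 208 Da above that of the dicyanopyridine-protein.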